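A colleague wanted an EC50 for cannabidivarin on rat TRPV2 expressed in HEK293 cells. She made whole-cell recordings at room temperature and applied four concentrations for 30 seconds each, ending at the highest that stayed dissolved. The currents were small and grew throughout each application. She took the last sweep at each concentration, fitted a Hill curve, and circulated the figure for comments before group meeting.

This EC50 would reflect the application schedule as much as the compound, because every point was read before steady state. Repeated applications are unlikely to rescue such a weak agonist. Prior heat activation enlarges the response, but at room temperature it can still be climbing minutes later. She needs both priming and warm recording.

She should use calcium-free solutions, with 5 mM EGTA outside and 10 mM inside. Holding at −70 mV without agonist, she should heat once to about 60 °C at 5 °C/s, confirming steep inward activation near 55 °C. The perfusate must then stay at 42 °C, below the activation threshold, for the entire series.

Next, she should monitor voltage ramps from −100 to +100 mV, record a stable baseline, and let each ascending concentration plateau. After baseline subtraction, each voltage extreme gets its own fit to I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h.

Every cell needs a fresh coverslip, since neighbors get heated too. The result is an apparent EC50 for primed channels at 42 °C, provided the highest concentrations level off.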